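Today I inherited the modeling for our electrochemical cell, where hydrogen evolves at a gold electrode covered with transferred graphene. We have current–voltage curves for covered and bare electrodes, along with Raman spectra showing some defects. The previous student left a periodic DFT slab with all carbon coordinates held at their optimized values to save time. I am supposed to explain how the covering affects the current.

The graphene was merely laid on the gold, so it binds weakly, and none of our data locate it relative to the metal atoms during reaction. The inherited setup picks one position and also stops the sheet lifting over hydrogen, which probably inflates repulsion. Releasing everything would instead assume it slides freely. Individual barriers could differ by many tenths of an eV depending on that sliding.

I will replace the frozen setup with two limiting cases built from the same optimized slab. Carbon moves freely in the first. In the second, it keeps its starting x and y and relaxes only in z. Adsorbates and upper gold layers always relax.

For each case, I will compute proton entry through a defect, the surface steps and H₂ escape at the same electrode potential, with bare gold as a reference. The energies go into two separate kinetic models. If entry governs the current in both, disagreement over surface barriers may be harmless. Wherever the predicted currents differ, I will quote the range.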